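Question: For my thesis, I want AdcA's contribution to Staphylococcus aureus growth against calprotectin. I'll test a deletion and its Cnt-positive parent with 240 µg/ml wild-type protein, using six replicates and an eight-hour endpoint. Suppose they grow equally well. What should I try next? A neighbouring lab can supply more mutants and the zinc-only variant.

Best answer: Swapping to a narrower reagent would change more than your assay's sensitivity. Things the original kept out of circulation come back, and can create a dependence that wasn't there before.

The zinc-only protein stops withholding manganese and iron, which probably interfere with zinc uptake by Cnt's metallophore. You might well get your adcA defect, and mistake it for a subtle effect of native calprotectin finally brought into view. It would belong to a different metal environment.

Stay with wild-type protein. First widen the doses until they run from no effect to strong inhibition of the parent, comparing each strain with its own untreated wells. Then ask your neighbours for a cnt mutant and an adcA cnt double mutant. If the double grows worse than either single while your deletion still matches its parent, report that the systems overlap and that losing AdcA alone has no detectable cost under these conditions.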